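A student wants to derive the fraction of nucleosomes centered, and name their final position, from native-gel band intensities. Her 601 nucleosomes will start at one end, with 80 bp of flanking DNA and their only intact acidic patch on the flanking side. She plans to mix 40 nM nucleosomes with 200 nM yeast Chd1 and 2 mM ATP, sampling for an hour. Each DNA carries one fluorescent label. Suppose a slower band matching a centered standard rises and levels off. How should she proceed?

Begin with what a plateau can mean. Scarce enzyme prolongs intermediates, so a steady band is not always a final product. With limiting Drosophila ACF, a nucleosome built this way can center early and move toward an end only overnight or over days. That case calls for an excess-enzyme course and an overnight sample. This reaction, however, contains five Chd1 molecules per nucleosome, and excess yeast Chd1 centers these asymmetric nucleosomes. The ordinary time course is appropriate, and the calculation follows from how the bands form.

1. Position sets mobility. A nucleosome at a DNA end runs faster than one in the middle of the same fragment. Assign the fast band from the time-zero lane and the slow band from the centered standard.

2. Each DNA carries one label, so signal is proportional to the number of particles within the scanner's linear range. After subtracting background, call the end signal E, the centered signal C and any signal between them I.

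3. Loading more sample multiplies all three signals by the same factor, which cancels in a ratio. The centered fraction at time t is therefore f(t) = C/(E + I + C).

4. Free DNA has no octamer position, so leave it out of the sum. Check that it does not grow appreciably, since loss of nucleosomes could distort the ratio.

5. Sliding by Chd1 requires ATP. Confirm that a no-ATP sample keeps its starting pattern for the full hour.

6. Plot f against time and average the level points to obtain the plateau, P. If the rise is sampled well enough, read the half-time where f equals [f(0) + P]/2.

She should keep the one-hour assay, name the center as the final position and report P as the fraction centered.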